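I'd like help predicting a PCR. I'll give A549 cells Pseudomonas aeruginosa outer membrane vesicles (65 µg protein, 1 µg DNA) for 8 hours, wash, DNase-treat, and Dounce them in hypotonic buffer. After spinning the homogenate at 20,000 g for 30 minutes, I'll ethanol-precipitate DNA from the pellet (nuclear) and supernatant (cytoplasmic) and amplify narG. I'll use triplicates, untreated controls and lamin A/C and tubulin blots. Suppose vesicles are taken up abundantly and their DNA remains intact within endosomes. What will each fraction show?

Let's follow the DNA through the procedure. After eight hours it sits inside endosomes, where the DNase applied to intact cells cannot reach it. Hypotonic Douncing then opens the plasma membrane while leaving nuclei and many small organelles intact.

A simple split into pellet and supernatant works for soluble molecules, because anything soluble in the cytoplasm stays up when the nuclei come down. Our DNA is particulate, however, being enclosed in vesicles within endosomes. Nuclei need only roughly 600 to 1,000 g for ten minutes. At 20,000 g for 30 minutes, we also pellet mitochondria, lysosomes and much of the endosomal population, so our nuclear fraction is really a pellet of nuclei and organelles.

How much carryover would matter? One microgram is roughly 150 million genome equivalents of Pseudomonas DNA. Even if narG is unevenly represented and only 1% is taken up, we could have around a million copies. A small fraction of those would give a band, and here we expect most to sediment. Some endosomes will rupture or be too small to pellet, so the supernatant need not be empty.

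Would the blots warn us? Lamin A/C will be in the pellet and tubulin mostly in the supernatant, so the separation will look clean. Neither marker tracks endosomes, and untreated cells only establish that the signal came from the added vesicles.

We should expect a strong narG product from the nuclear fraction, a weaker or absent one from the cytoplasmic fraction, and none from untreated cells, even though no bacterial DNA has entered a nucleus. To test nuclear delivery, we should pellet nuclei at about 800 g, wash them with mild detergent and pass them through a sucrose cushion. We should then blot for EEA1, Rab7 and LAMP1, compare fractions by qPCR, and confirm the location by confocal imaging.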